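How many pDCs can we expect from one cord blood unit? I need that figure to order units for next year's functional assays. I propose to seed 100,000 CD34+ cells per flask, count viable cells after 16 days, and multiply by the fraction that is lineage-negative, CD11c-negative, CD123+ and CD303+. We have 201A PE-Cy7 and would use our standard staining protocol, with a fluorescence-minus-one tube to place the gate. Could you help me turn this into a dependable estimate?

The pDC fraction is the number most likely to mislead you. Unless blocking is thorough, CD123-intermediate cells in these cultures show CD303 staining that is mainly nonspecific. Counting them exaggerates yield, and you would order too few units. Your fluorescence-minus-one tube will give no warning, since the antibody causing the trouble is absent from it. There are also informal indications, no more than that, that a routine Fc blocker can leave this staining untouched, so put your own protocol to the test.

First, take one harvest and make five tubes. Leave one unblocked, and give the others your standard block, human IgG alone, TruStain FcX alone, or IgG and TruStain together. The last tube gets 2.5 µL of each in a final 50 µL for 15 minutes at room temperature. Add the panel straight into it without washing. Titrate your IgG to allow for differences between stocks.

Next, overlay CD303 across the tubes, one CD123 population at a time. Each blocker lowers the intermediate signal, and together they take away almost all of it, while CD123-high cells keep theirs. If your intermediate cells stay bright, try IgG with monocyte blocker, and withhold trust until you have checked CLEC4C mRNA in sorted cells.

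Then, if the loss is selective, begin by counting only CD123-high cells that still carry CD303. The accuracy of that rule remains unconfirmed, and it leaves out a few TLR9-responsive cells and likely precursors, so state it with your result.

Finally, calculate yield per input cell as viable cells harvested × pDC fraction of viable cells ÷ 100,000. Multiply by the CD34+ cells recovered per unit.

Make the block that gave selective loss your standard, treat the cells it cleared as CD303-negative, and base your order on the resulting yield.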